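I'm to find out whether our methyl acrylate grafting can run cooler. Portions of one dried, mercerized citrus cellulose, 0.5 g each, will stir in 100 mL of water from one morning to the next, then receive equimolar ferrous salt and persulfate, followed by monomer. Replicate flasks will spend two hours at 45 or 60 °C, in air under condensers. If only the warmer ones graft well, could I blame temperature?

Oxygen is the obvious suspect, but with condensers fitted this chemistry works in air.

A low response from a solid also makes me wonder whether the reagents ever got inside. Fungal walls can gain no magnetic resonance enhancement from a radical solution until ground in it, probably for want of contact. Dried cellulose can fail comparably, hardly grafting when used directly, probably because its pores are closed.

That explanation needs fiber that hasn't reswollen, though. Mine will all have had 24 hours in water, which is enough for this material, and good grafting at 60 °C would show that it was accessible going in.

So I'll run the comparison as planned and read it at face value. That outcome would mean that 45 °C is too cool for this two-hour recipe, and I'd stay at 60 °C.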